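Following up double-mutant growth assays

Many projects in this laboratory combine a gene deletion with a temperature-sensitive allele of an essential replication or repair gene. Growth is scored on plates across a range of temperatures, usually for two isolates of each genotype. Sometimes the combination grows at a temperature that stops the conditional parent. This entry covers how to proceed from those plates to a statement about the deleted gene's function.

1. **Blot the conditional protein before interpreting the plates.** Grow wild type, the conditional parent, and every scored isolate at permissive temperature. Shift to restrictive temperature until the parent's protein is depleted, then immunoblot with a loading control. This step matters most, because many conditional proteins are unstable and recovering them is enough to improve growth. Remaking the strain is no substitute. Mutagenic alleles can generate suppressors, and poor growth selects them in every construction, sometimes even in the cool incubator.

2. **Judge each isolate against the shifted parent.** Where protein has recovered, write "rescue associated with restored protein" and leave out any pathway model. Such cells cannot show how a shortage is tolerated.

3. **Knock out a second member of the pathway.** Pick one without major duties elsewhere, so that the result is interpretable. If growth stays the same, the pathway is probably not responsible.

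4. **Return to fresh tetrads for interactions that matter.** Include predicted interactions that failed to appear, because suppression pushes scores toward health and can make a lethal pair look neutral. Blot rare survivors. Where available, use a degron as a separate way of removing the protein.

5. **Find the cause before using the word "suppressor."** Backcross to learn whether rescue and deletion separate, put the deleted gene back, and sequence the conditional allele. The deletion itself may change protein abundance. There is no reliable figure for how often suppressors occur, so each strain needs its own evidence.

6. **Claim a pathway role only when the results converge.** The protein should remain low, other pathway deletions should agree, and rescue should segregate with the deletion and be undone by complementation. All are needed because blots miss suppressors that improve activity or circumvent the defect. For alleles whose product is stable but inactive, base the decision on the genetic tests.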